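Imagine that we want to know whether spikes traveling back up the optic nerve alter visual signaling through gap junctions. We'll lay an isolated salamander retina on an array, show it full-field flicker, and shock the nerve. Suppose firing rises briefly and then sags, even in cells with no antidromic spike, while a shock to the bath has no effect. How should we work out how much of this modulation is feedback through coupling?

Put the rise and the sag through separate blocker comparisons before you credit either to coupling. In darkness, a gap-junction blocker usually takes away suppression and leaves excitation standing. Both phases occur during flicker too, but their drug sensitivity there is unsettled, so we will measure it. Those missing antidromic spikes and that silent bath control may look persuasive, but neither establishes a network origin.

Begin with about 5 mm of nerve, its tip held in a suction electrode. Give 100–200 bipolar pulses, 1–1.5 seconds apart, using 10–50 V and durations of 0.02–0.5 ms. Run one series in darkness as your reference and another during flicker.

You cannot see suppression in a silent cell, so choose cells firing spontaneously above 1 Hz. Most will miss that cutoff. Of the remainder, expect about one in three to be excited in darkness and one in five to be suppressed.

Now sort the spikes into bins bounded by 0, 10, 20, 40, 80, 160, 320 and 640 ms. Within each lighting condition, compare each rate with the 320 ms leading up to the shock. Use 10,000 bootstrap resamples at a Bonferroni-corrected level of 0.05. An increase in the first bin counts as antidromic, although the artifact covers its first few milliseconds.

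Here comes the decisive step. Add 100 µM meclofenamic acid, repeat both series on the same cells, and ask what happens to each phase. Does only the sag vanish? Then coupling alone probably does not explain the rise, and you must confirm uncoupling and try glutamate blockers before calling it intrinsic. Do both vanish, with antidromic spikes and baseline firing preserved? Then consider coupling for both. Does the sag stay? Verify the block by independent means first.

Finally, make a separate comparison before and during 100 µM picrotoxin plus 1 µM strychnine to identify dependence on inhibition. Write one conclusion for each phase, basing your claims about flicker on the drug runs made during flicker.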